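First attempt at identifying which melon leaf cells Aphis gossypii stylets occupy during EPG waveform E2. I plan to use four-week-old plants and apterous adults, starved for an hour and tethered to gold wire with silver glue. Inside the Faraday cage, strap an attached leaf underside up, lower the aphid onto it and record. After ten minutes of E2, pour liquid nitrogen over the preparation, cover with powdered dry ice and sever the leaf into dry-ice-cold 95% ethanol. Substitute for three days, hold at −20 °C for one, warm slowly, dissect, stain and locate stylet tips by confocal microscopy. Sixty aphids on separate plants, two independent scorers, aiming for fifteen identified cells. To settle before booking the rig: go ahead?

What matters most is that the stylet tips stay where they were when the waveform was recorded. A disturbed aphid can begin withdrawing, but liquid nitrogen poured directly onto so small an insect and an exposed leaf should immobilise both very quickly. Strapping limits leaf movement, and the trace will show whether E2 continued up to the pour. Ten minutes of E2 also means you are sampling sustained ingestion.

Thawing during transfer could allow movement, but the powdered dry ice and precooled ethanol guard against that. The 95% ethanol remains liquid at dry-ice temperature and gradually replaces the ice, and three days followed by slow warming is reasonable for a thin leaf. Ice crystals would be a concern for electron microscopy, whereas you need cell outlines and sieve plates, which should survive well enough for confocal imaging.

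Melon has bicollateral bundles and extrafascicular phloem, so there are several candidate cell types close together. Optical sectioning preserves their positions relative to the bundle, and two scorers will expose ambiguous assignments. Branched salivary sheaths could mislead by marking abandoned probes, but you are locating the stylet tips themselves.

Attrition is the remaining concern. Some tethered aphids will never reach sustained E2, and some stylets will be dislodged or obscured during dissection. Any estimate of yield also assumes that the stylets are still in the leaf when it reaches the ethanol, and that is untested. Your aphid stands on top of the leaf, in the path of the nitrogen. Strapping steadies the blade but not the insect, and a good trace up to the pour says nothing about what the impact does. Fast cooling might seem protection enough, and only experiment can say otherwise, as it has on the little evidence available: a direct stream tends to wash the aphid off, taking its stylets with it. Adding aphids would just repeat that loss. Pouring on the far side of a thin melon leaf shields the insect and still freezes it, although how much this helps has not been measured.

Book the rig once you have a holder that turns leaf and wire together. Let the aphid grip, rotate it to hang underneath, and pour on the upper surface after ten minutes of E2. Check the first ten or so leaves for embedded stylets, even where the body is gone, and set the final number from that, expecting to retain them in about half at best.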